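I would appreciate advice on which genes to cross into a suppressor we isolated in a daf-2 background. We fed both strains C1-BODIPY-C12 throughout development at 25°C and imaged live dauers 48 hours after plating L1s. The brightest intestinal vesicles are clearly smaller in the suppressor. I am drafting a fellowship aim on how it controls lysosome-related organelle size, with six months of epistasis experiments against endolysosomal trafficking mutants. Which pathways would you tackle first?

Your images come from day 0 daf-2 dauers, and at that stage the bright structures labelled by this dye are predominantly lipid droplets. Reading them as lysosome-related gut granules borrows a rule from late non-dauer larvae. Your suppressor may well affect fat storage, so identify the organelle before committing six months to trafficking genes.

1. Make glo-4 your first cross, to remove gut granules. You need daf-2 and the daf-2 suppressor strain, each with and without glo-4.

2. Synchronize all four, supply dye from L1 while they can still feed, and shift them to 25°C. Check that they reach dauer together at about 48 hours. Droplets are largest at around 32 hours, so altered developmental timing could imitate a size phenotype.

3. Image them on day 0 under one set of conditions. If the bright vesicles and their size difference persist without gut granules, granules are unlikely to explain your phenotype. If the vesicles disappear, they probably were granules, and any droplet measurements should come from fixed animals.

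4. Test directly for droplets. Fixed BODIPY or Oil Red O should also show smaller structures in the suppressor. With the red form of the dye, look for CGI-58::GFP at their surfaces. ATGL-1::GFP is a riskier marker, because it leaves droplets when CGI-58 is missing. You can also ultracentrifuge a lysate and look for labelled vesicles in the floating, triglyceride-rich fraction.

5. Choose the remaining crosses from the outcome. If the vesicles are droplets, start with triglyceride synthesis and lipolysis, and rewrite the aim around droplet size. If they behave as granules, your trafficking plan has a basis.

In the proposal, claim only that most of the structures are of the type you identify. The existing evidence is qualitative and covers a narrow window, so any experiments on aged, starved or pheromone-induced dauers will need their own validation.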